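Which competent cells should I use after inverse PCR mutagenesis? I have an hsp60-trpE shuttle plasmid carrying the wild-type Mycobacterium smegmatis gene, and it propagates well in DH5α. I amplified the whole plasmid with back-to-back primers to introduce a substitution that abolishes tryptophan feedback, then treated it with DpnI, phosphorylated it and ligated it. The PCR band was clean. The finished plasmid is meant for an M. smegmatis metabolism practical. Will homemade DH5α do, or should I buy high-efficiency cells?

Electroporate the ligation straight into M. smegmatis after desalting it, and spread the whole recovery on selective plates. Since hsp60 drives expression in E. coli, your substitution could make a tolerated plasmid toxic. Better competence would not fix that, and LB or an absent partner subunit may not either. Amplify the promoter and entire gene from mycobacterial colonies with vector primers, then sequence to distinguish mutants from leftover template. Evidence here is sparse, so try a little in DH5α too. Getting only parental or damaged plasmids would suggest selection against your mutant.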